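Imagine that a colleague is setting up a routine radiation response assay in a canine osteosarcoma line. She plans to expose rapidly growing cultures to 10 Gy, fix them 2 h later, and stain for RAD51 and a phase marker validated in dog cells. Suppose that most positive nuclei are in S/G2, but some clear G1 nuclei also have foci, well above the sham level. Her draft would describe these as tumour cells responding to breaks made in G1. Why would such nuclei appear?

The two hours between exposure and fixation give some cells in a growing culture time to divide. Her marker, however well validated, reports only where they ended up. In normal human fibroblasts at this dose and interval, cells irradiated before division are known to pass through mitosis and appear in G1 with RAD51 foci. The parents may be G2 cells escaping arrest or cells already in mitosis. Inheritance is only a candidate explanation in this dog line, which could also have a real G1 response.

She should repeat the assay with a parallel culture in nocodazole, starting at 50 ng/mL, from 1 h before exposure until fixation. Vehicle and sham controls belong in the same run. The comparison counts only if the drug abolishes anaphases and telophases and spares S/G2 foci. If it does not, she should try another mitotic inhibitor or live tracking.

Complete loss of the G1 signal would indicate inheritance, no change would make inheritance negligible, and partial loss would leave at most the residue for G1. She should hold the claim until that comparison is done.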